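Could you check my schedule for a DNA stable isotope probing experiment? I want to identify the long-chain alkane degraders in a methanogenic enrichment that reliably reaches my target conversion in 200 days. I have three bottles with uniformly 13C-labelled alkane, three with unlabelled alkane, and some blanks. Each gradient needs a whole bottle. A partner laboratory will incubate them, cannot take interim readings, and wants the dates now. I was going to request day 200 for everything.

A day-200 harvest could wrongly suggest that the true degraders took up no label. Methanogenic cultures can start many weeks later on fully 13C-labelled alkane, despite the small ordinary isotope effect, and your reliable history covers only unlabelled substrate. You might compare a barely started community with a well-grown one.

Give up same-day triplicates, and spread the labelled harvests later and further apart than the controls. With T at 200 days, request one control each on days 180, 200 and 230 (0.9T, T and 1.15T). Request one labelled bottle each on days 210, 280 and 340 (1.05T, 1.4T and 1.7T). Day 210 protects you if nothing is delayed. Ask for space through day 400.

Have methane measured before each extraction, subtract the blank, and divide by theoretical yield. Pair bottles with the closest values, then look for taxa enriched in heavy fractions relative to the paired control. Any bottle that has plateaued may include labelled cross-feeders.

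These dates are judgements from sparse hexadecane evidence, so let your measured conversions set the next schedule.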